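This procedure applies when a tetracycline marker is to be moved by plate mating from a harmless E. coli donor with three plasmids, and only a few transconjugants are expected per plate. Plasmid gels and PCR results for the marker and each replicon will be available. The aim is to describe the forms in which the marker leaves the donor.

1. Divide each independent donor culture among several recipient strains. With rare transfer, recipients can yield different main products, so one strain can hide routes.
2. Type colonies across all matings, logging strain and culture. The effect is known for one Salmonella IncA/C–IncX1 donor, and labs' results differ, so check yours.
3. If products follow culture, add independent matings, because early rearrangements or siblings could mislead. If they follow strain, retain several recipients.
4. Report each strain separately. Even if all agree, conclude only for those tested, since another may differ.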